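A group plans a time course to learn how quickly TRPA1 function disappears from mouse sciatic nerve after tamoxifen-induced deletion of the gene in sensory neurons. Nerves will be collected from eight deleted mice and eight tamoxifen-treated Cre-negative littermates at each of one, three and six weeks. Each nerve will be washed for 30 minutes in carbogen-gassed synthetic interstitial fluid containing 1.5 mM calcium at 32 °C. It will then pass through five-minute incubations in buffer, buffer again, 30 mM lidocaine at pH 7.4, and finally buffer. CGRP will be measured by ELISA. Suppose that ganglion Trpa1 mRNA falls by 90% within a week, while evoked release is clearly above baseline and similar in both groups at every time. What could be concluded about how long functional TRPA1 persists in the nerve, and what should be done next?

The tempting reading is that TRPA1 protein outlasts its mRNA by at least six weeks. Slow turnover in axons is possible, but that inference requires the evoked release to depend on TRPA1.

Lidocaine at 30 mM does not meet that requirement. It activates TRPV1 as well as TRPA1, and TRPV1 remains in the CGRP-containing fibres of both groups. At this concentration it may also mobilize intracellular calcium or disturb membranes. Similar release could therefore occur even if every TRPA1 channel had vanished in the first week. Sodium channel block offers no protection, since calcium entering through TRP channels can release CGRP without action potentials.

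Other explanations are weaker. Failed deletion conflicts with the 90% fall in mRNA, although some expressing neurons may remain. Tamoxifen exposure is matched, the neutral pH excludes acid stimulation, and the two buffer incubations control for leakage and transfer. Release above baseline shows that the nerves contain releasable CGRP, but does not identify the trigger. Cre-negative littermates cannot identify it either, because no group is known to lack the channel.

Nothing could thus be concluded about how long functional TRPA1 persists. Rapid loss and prolonged survival both fit the result.

The next step is to replace lidocaine with a more selective stimulus, such as allyl isothiocyanate at a low, submaximal concentration, and validate it before committing the time-course animals. Because this agonist also recruits TRPV1 at high concentrations, the chosen dose must give clear release from control nerves and essentially none from constitutive Trpa1 knockouts. In the time course, a final high-potassium incubation should confirm that unresponsive nerves can still release CGRP.

It is highly likely that lidocaine would mask a loss of TRPA1. A validated stimulus will probably reveal declining release after deletion, but its timing cannot be predicted from these data.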